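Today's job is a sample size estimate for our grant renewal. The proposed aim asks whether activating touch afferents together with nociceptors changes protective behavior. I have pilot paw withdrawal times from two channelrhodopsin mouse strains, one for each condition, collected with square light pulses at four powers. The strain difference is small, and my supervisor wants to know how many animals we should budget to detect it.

A power calculation inherits the stimulus that produced its effect size. These pulses force afferents to fire together, which may shrink the very difference we care about. Gradual light might give touch input time to inhibit nociceptive signaling. That mechanism is untested, but I should try a second waveform before budgeting for a huge cohort.

I will request a pilot with mounted optics, counterbalancing pulses with seven or more ramps per mouse, at least two minutes apart. Intensity will climb linearly from zero over 15 s and shut off at withdrawal. Both strains get one slope, chosen so that the faster responds at around 1–2 s. Opsin-negative animals will receive the whole ramp as a heating control.

I need two ramp outcomes per mouse: its median latency and its SD divided by its mean. An animal alternating between prompt and delayed lifts can have an ordinary median. Trials without a lift stay in as censored values.

Then I can size the study from the between-mouse spread of those outcomes, allowing for pilot uncertainty and the possibility that ramps separate nothing.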